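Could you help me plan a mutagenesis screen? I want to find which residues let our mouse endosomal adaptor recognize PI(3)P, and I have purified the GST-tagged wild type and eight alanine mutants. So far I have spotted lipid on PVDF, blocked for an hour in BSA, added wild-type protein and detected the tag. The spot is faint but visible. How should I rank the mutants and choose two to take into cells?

Strengthen the wild-type signal before ranking anything, by adding protein and blocker together. Blocking first can weaken or erase binding, possibly because BSA covers the small lipid head groups. With such a faint reference, a mildly impaired mutant could look completely inactive.

Spot 1 µL of PI(3)P in tenfold dilutions from 10 to 0.01 mg/mL, and dry for 30–60 minutes. Mix each variant at 2 µg/mL into fresh 3% BSA in PBS with 0.1% Tween 20 (PBST). Put a dry, unblocked strip straight into each mixture and rock for 1.5 hours at room temperature. Wash four times for ten minutes in PBST. Apply anti-GST and then HRP-conjugated secondary antibody, each for an hour in blocking buffer, washing after each.

Include solvent, a nonbinding lipid, GST alone and a known binding pair. Evidence for this order is limited, so also run pre-blocked wild type with the same protein incubation time. Image everything in one unsaturated exposure, shortlist mutants that need more lipid to give a spot, and confirm them by liposome sedimentation.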